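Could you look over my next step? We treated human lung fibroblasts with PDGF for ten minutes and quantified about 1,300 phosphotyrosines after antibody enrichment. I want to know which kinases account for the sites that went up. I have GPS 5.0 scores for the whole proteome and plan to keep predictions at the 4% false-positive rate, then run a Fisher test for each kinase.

You are using GPS 5.0's tyrosine models, whose substrate sets become more alike as the cutoff tightens. At 4%, even distantly related kinases could come out enriched on the same sites. Their best scores may converge on well-studied phosphotyrosines, although that explanation is unproven.

Start from 15%, and check that choice before testing your fibroblast data. Restrict the proteome scores to known phosphotyrosines and build substrate sets at 15%, 9% and 4%. For every kinase pair, divide the number of shared sites by the number in either set. This is the Jaccard index. Count the kinases reaching about 0.5 with any partner, and take the cutoff with the lowest count that still covers enough sites.

To look for study bias, count kinases per site at 4% and see whether sites listed in more databases attract more kinases. If overlap climbs with stringency, remove the most connected sites and recalculate. A drop points to a common core.

Then run your Fisher tests, reporting kinases that still overlap strongly as one group. Distinct predictions can still be wrong, so confirm your leading hits experimentally.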